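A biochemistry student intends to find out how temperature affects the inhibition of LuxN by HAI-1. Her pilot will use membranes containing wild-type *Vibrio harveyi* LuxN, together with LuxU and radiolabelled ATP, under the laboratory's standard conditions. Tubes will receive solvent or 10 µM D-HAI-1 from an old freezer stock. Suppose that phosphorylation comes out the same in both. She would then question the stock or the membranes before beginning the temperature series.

**Question 1. When is a feeble response to HAI-1 poor grounds for doubting the reagent?**

It is poor grounds when the readout is light from cells that make neither HAI-1 nor AI-2. For at least one such strain in mid-exponential phase, AI-2 outshines working HAI-1 by about a thousand to one, although adding HAI-1 to low AI-2 makes the culture about twice as bright. Because the picture changes between research groups, people using that assay should compare each signal and the pair in their own cells, at a constant read time, before discarding anything.

**Question 2. Could that behaviour excuse a lack of inhibition in her pilot?**

No, it could not. Her tubes contain a membrane preparation, and she is measuring phosphorylation directly. The enormous difference in light is not seen at this level, where the two signals suppress their respective receptor kinases to a similar degree. LuxN needs no AI-2 to respond to HAI-1 in vitro. A 10 µM dose should reduce phosphorylation, so she is right to suspect her materials if it does not.

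**Question 3. How should she locate the fault?**

She should first confirm that the solvent control gives a clear, unsaturated band and that membranes lacking LuxN do not. This shows that she is measuring the intended kinase. Next, she should check the stock's identity and dilution, and run a short time course with matched solvent and protein, since a reaction that has reached its plateau can conceal inhibition.

She should then compare old and fresh D-HAI-1 on the same membranes. If only the fresh solution inhibits, she should replace the old stock. If neither does, she should prepare new membranes and repeat the comparison. As soon as HAI-1 alone gives reproducible inhibition, she should begin the temperature series as designed.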